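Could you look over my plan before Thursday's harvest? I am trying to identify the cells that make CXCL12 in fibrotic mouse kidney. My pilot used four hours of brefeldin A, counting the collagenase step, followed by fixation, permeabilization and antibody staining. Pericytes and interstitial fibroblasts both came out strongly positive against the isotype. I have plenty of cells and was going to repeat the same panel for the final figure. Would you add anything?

Yes, add a surface-only tube and sort both populations for Cxcl12 qPCR. Either population could be coated with CXCL12 made elsewhere, which would stain specifically despite brefeldin A and pass your isotype comparison.

For each kidney, stain one tube cold before fixing and permeabilizing, and another afterward, with identical antibody concentrations and settings. Remove each tube's background, then take total minus surface median intensity for each population. Treat that internal estimate as approximate, since fixation changes staining. Claim production where it agrees with qPCR. Mostly surface staining with little transcript suggests capture.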